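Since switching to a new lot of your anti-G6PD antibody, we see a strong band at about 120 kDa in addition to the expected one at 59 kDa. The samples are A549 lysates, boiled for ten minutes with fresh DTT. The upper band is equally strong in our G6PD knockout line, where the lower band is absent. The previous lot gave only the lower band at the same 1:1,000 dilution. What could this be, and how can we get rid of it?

The new lot almost certainly recognises an unrelated protein. Although 120 kDa fits a G6PD dimer, a dimer would disappear in your knockout.

1. Request a replacement or the previous lot, sending both lot numbers and your knockout blot. A knockout-validated monoclonal is the best fallback.
2. Meanwhile, try 1:2,000 and 1:5,000 overnight at 4 °C in 5% milk/TBST, followed by three ten-minute washes. Both bands may simply fade together.
3. If so, preadsorb the diluted antibody overnight at 4 °C against a blocked membrane carrying plenty of knockout lysate, then retest on wild type and knockout.

You can still quantify the 59 kDa band, since your knockout confirms its identity. For routine blots, cut the membrane near 80 kDa before probing, keeping one full blot for your records.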